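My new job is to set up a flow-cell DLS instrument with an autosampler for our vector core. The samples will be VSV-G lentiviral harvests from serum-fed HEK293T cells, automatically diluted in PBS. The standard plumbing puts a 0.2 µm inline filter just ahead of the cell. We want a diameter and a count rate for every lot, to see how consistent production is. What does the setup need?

Much of this vector's scattering comes from clusters near 400-500 nm, which persist while serum protein is scarce relative to virus. An inline filter will catch them just as a syringe filter does, taking about half the p24. So I need a bypass for sizing. To identify the peak, I'll run tenfold dilutions in calcium-free PBS with and without 10% FBS, plus blanks, through both paths at fixed optical settings. If serum removes the peak and the signal above the blank survives the filter, I'll log clustered vector and report the bypass reading.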